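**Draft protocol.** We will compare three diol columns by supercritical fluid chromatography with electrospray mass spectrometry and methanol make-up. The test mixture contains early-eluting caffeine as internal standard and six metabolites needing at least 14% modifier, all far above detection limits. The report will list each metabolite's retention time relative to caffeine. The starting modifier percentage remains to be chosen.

**Comments.** Everything is scaled to one reference, which misleads if the reference behaves differently than assumed. Protein interaction screens, for instance, overcorrect when they divide by expression controls that rise faster than background.

In CO2-rich eluent, caffeine's area may well fluctuate, probably from spray pulsing. For concentrations, that would argue for starting near 10%, just below the first metabolite. However, you are dividing times, which remain stable even when areas do not. The customary low start is suitable.

1. Equilibrate each column at 2% modifier to retain caffeine.
2. Inject the mixture and run to 50%.
3. Divide each retention time by caffeine's, and compare columns.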